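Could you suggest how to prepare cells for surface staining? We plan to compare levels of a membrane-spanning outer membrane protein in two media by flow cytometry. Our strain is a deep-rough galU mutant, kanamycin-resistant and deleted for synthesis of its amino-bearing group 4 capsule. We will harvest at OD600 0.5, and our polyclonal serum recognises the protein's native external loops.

The choice is whether to keep fixative away for the antigen's sake. People often do so needlessly, since the little patch that an antibody recognises can outlast a treatment that kills the cell. Your background makes me pause, too, because capsule on deep-rough cells can stain faintly and unevenly unless it meets dilute formalin before any washing. The fixative probably ties down polymer that would drift away.

That benefit requires something loose to tie down, however. Your strain makes no capsule, and your antigen is threaded through the outer membrane, where buffer washes won't dislodge it.

So stain live in the ordinary way. Wash the cells, give them titrated antiserum for an hour in the cold, wash, and add fluorescent secondary antibody. Wash again and acquire, with your usual preimmune and secondary-only controls for each medium.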